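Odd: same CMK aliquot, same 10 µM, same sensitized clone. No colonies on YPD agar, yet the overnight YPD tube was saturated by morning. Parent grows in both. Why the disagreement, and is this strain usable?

Most likely inhibition wore off in the tube, and the strain is fine. In liquid, CMK's effect can fade within about one cell cycle, probably because cells keep making kinase while free drug is used up, inactivated or pumped out. By morning, saturation hides any delay. On agar, a few cells draw on a large reservoir of drug and can stay inhibited for days.

This doesn't hold for every kinase or lab, so check yours. Add 20 µM CMK to log-phase cells and blot a substrate's phosphorylation at 0, 15, 60 and 90 minutes. A drop followed by recovery confirms transient inhibition.

For longer inhibition, start from a fresh colony and dilute log-phase cells to an OD600 of about 0.01 to 0.05. Compare DMSO, 10 µM CMK, and CMK replenished every 20 to 30 minutes, treating the parent identically and verifying by blot. A higher single dose may still fail to arrest growth. Check under the microscope too, because arrested cells can swell and raise the OD.

Also streak the saturated culture on YPD with and without CMK. Growth only without drug means the cells are still sensitive. Growth on both means resistant cells or a contaminant took over, so go back to the frozen stock and retest single colonies.

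Provided the clone grows on DMSO control agar, I'd use it. Score sensitivity by spotting dilutions on 10 µM CMK plates, and harvest liquid experiments at about 15 minutes, with CMK added just before use.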